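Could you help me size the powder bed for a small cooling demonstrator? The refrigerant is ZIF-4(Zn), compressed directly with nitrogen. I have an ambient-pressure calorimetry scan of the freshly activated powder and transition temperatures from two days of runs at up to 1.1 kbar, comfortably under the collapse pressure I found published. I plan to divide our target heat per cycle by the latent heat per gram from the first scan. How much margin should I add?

That calculation could undersize the bed roughly tenfold. Within hours, nitrogen entering the pores can lastingly shift the transition by tens of kelvin and deactivate much of the powder, partly by forming a dense polymorph, even far below published collapse pressures.

Treat the recovered powder as a new material. Remeasure its ambient-pressure transition over a wide temperature range, and quantify its phases by diffraction above and below the transition. Once further exposure changes little, size the bed using its heat per total mass. Recheck before reuse, since storage with repeated cycling can reduce that heat further.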